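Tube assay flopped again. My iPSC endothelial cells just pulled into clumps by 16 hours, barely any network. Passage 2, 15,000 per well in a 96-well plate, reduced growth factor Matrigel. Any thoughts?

My best bet is that 16 hours is too late. iPSC endothelial cells often form networks by 4 to 8 hours and then collapse into clumps, so image at 2, 4, 6 and 8 hours. Your density is reasonable, but try 10,000, 15,000 and 20,000 alongside, since crowding hastens collapse.

If networks never appear, suspect the medium next. Reduced growth factor Matrigel gives little support, so use complete EGM-2 with 50 ng/ml VEGF. The gel itself is the other common culprit. Use 50 µl per well, undiluted and ideally around 10 mg/ml, pipetted cold and set for 30 to 60 minutes at 37°C.

The cells may also have drifted, even by passage 2, and mesenchymal contaminants pull networks into balls. Check CD31 and VE-cadherin, and re-sort if fewer than about 90% are positive. Harvest at around 80% confluence and strain to avoid seeding aggregates.

HUVECs on the same plate will separate these quickly. If they fail too, change the medium or Matrigel lot, whereas if only yours fail, look at the cells. Should pure, healthy cells still clump, switch to fibrin bead sprouting or fibroblast co-culture, which give more stable networks.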